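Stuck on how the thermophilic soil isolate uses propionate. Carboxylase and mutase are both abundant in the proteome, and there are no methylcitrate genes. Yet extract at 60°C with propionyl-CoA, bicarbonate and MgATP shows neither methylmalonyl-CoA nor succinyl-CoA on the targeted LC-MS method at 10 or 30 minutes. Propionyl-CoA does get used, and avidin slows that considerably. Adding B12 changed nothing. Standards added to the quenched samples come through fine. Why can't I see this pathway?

The carboxylase is probably running, given the avidin sensitivity, but in hot extract methylmalonyl-CoA can hydrolyse before it accumulates or reaches the mutase. Your spikes only show that the esters survive after quenching.

1. Look first for free methylmalonate, which your method misses. Repeat with carbon-13 bicarbonate and check that singly labelled methylmalonate rises above natural abundance over time, using avidin, no-ATP and no-propionyl-CoA controls. Separate it chromatographically from succinate, since they share a mass. If thioesterases are responsible, fractionating the extract should reduce this loss.

2. The carbon may also end up as succinate or beyond, since succinyl-CoA hydrolyses rapidly at 60°C. Look for singly labelled succinate, fumarate and malate in the same samples. Added B12 would do nothing if the mutase is already loaded.

3. Less likely, the products are there briefly but below detection because propionyl-CoA or ATP runs out early. Measure both, and top up if needed.

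For the next run, sample at 0, 15, 30, 60 and 120 seconds, then 5 and 10 minutes, into ice-cold formic acid in acetonitrile, and measure both esters and free acids. Avoid hot acid, which can decarboxylate methylmalonate. Also add each product standard before incubation, to buffer and to extract at 60°C, and see which acids appear. Loss in buffer shows chemical hydrolysis, while faster loss in extract suggests enzymatic turnover.

If the esters remain invisible, try 40 to 45°C with desalted extract. Labelled methylmalonate that depends on propionyl-CoA and is suppressed by avidin is good qualitative evidence for carboxylation anyway, and labelled succinate supports the rest of the route.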